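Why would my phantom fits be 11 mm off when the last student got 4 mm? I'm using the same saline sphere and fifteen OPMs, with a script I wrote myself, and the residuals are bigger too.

My best bet is a geometry error in your script, since the residuals grew too. Run the last student's data through it, or your data through their code or MNE's dipole fit, to separate script from setup.

If it's the script, check channel order, each sensor's sensitive axis and sign, units and the sphere origin. Use the vapour cell centres, typically about 6 mm inside the casing. Saline needs a current dipole in a conducting sphere (the Sarvas model). Try several starting points to avoid local minima.

If the script passes, remeasure the sphere and electrode positions relative to the sensors, then rezero and recalibrate the OPMs. Plot measured against predicted field for the known source, as one or two stray channels will point you to a flipped sign, swap or bad gain.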